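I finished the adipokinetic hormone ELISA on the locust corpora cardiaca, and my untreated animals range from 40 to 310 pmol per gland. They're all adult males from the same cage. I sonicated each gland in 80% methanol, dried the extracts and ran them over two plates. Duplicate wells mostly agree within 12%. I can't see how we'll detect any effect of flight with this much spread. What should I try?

I'd change the readout. Flight releases only a small fraction of stored hormone, so even tidy gland measurements could miss it. Compare haemolymph lipid before and after 30 minutes of flight (2 to 5 µl, sulphophosphovanillin assay), alongside handled, resting controls. For direct evidence of release, assay extracted, pooled haemolymph.

Your duplicates are fine, so the spread probably comes from these sources:

- Stores grow through adulthood, so match animals to within two days of the final moult.
- The glandular lobes hold the hormone and tear easily, so losing a piece can look like release. Check that they're intact before extraction, and exclude incomplete glands on anatomy alone.
- Dried peptide redissolves unevenly, so wet it with a little methanol before adding buffer.

First, plot your values by plate, then rerun the extremes together at two dilutions. If the differences persist, suspect age or preparation.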